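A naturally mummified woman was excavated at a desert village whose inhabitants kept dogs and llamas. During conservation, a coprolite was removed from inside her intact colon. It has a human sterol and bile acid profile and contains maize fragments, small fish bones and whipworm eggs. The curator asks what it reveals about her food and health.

**1. When would a human lipid profile need support from host DNA?**

It needs support when a coprolite is found loose where dogs lived. Such specimens can contain mostly dog rather than human DNA despite their chemistry, so their contents might reflect a dog's feeding and parasites.

**2. Does that concern apply to this specimen, given the bones in it?**

It does not. The specimen lay inside the woman's colon, which establishes that she produced it. Neither the fish bones nor the village dogs change that, and there is no need to consume material on a host test.

**3. How should the analysis proceed, and what can the curator conclude?**

Rehydrate a weighed portion in 0.5% trisodium phosphate and sieve it. Identify the coarse food remains against reference collections, then measure and count eggs in the fine fraction by microscopy. The curator can report that she ate maize and fish shortly before death and probably carried whipworm. One stool represents only a few meals, so it cannot describe her year-round diet.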